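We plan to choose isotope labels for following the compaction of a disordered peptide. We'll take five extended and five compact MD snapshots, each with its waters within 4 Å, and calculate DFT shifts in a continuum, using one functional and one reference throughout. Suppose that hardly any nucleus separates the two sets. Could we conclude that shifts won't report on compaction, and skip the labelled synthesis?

Referencing error is the usual worry, but your shared reference cancels from every difference.

I would look instead at how few samples you have of something that fluctuates quickly. An experiment averages such fluctuations away, whereas a handful of frozen instants retains them as noise, which subtraction doesn't cancel. Here every snapshot brings its own arrangement of water, widening the spread within each state. Useful nuclei could look insensitive, and you would cancel a synthesis that might have worked.

So that conclusion wouldn't follow. With five snapshots per state, explicit waters can erase most of the distinction between conformations. Delete them and use continuum alone (COSMO, ε = 78.4), accepting poorer absolute amide proton shifts. For every nucleus, since atom type is no guide, divide the gap between the state means by the pooled within-state standard deviation, and look for values above 3.29. Experience differs between labs, so compare the spreads with and without waters on your own frames. Also run UCBShift-X or SPARTA+, which are cheap and can separate states at least as well as DFT, and put your labels where several methods agree.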